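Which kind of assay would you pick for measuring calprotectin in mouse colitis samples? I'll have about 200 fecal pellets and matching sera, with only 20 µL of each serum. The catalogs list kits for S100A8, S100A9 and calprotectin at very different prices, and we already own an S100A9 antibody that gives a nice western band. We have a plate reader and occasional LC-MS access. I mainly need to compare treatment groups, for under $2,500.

I'd use a sandwich ELISA specific for the mouse S100A8/S100A9 heterodimer, bought as a matched antibody pair with a standard, such as the R&D Systems DuoSet. Calprotectin is the complex, and single-subunit kits may respond differently to free and complexed protein. Check what any kit labeled calprotectin actually uses as its standard.

Your 400 samples in duplicate need about 11 plates, plus two for piloting and repeats. Coating your own should fit the budget, whereas precoated kits probably won't. Include plates, buffers and substrate in the quote.

- Weigh the pellets, store them at −80 °C, and homogenize at 50 to 100 mg/mL in the recommended extraction buffer, or PBS with 0.1% Tween 20. Spin at 12,000 g for 10 minutes and aliquot the supernatant. Report results per gram of feces, noting that diarrhea affects wet weight.
- Pilot healthy and severely colitic samples at 1:10, 1:100 and 1:1,000, checking dilution linearity and spike recovery. Inflamed samples may need further dilution.
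- Try serum from 1:100 upward. Just 3 µL at 1:100 covers duplicate 100 µL wells and leaves plenty for repeats. Keep clotting times consistent, since neutrophils release calprotectin during clotting.
- Keep the diluent consistent and avoid adding EDTA unless the protocol calls for it, because calcium affects the complex and its recognition.
- Spread treatment groups across plates, put the same pooled control on each, and analyze log-transformed concentrations.

Your S100A9 antibody is useful for checking a few high and low samples by western, but it won't measure the complex or handle 400 samples well. LC-MS also measures subunits and would need too much development for this comparison.

If money gets tight, prioritize feces, which reflects gut inflammation more directly, and run serum only at the key time point. If the fecal pilot performs poorly, lipocalin-2 ELISA is an inexpensive, sensitive and well-established colitis readout that you can run on the same extracts.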